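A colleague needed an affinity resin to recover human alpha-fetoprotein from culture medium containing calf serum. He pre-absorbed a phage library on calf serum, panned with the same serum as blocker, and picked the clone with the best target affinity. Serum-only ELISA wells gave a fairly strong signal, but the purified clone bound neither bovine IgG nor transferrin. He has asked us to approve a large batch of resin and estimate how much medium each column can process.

The capacity estimate should wait until he has measured binding to purified bovine serum albumin. Albumin is a structural relative of alpha-fetoprotein and the main protein in his blocker. Pre-absorption and panning in serum do not guarantee removal of its binders, and the serum-only signal is a warning. IgG and transferrin are unrelated to the target, so they cannot settle this. Because albumin is so abundant in the medium, even weaker binding could consume capacity and contaminate the product.

He should check serum for other relatives by fold and sequence, including vitamin D-binding protein, but test albumin first. He should titrate albumin and target in twofold steps from about 0.08 to 10 µM, going lower if responses saturate, and run the parent scaffold alongside. Using one orientation and fitting model, he should calculate Kd(albumin)/Kd(target), treating out-of-range Kd values as approximate.

A ratio near one means no discrimination and argues for changing blocker, counter-selecting with purified albumin and retesting. A large ratio justifies measuring capacity on a small column with real medium.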